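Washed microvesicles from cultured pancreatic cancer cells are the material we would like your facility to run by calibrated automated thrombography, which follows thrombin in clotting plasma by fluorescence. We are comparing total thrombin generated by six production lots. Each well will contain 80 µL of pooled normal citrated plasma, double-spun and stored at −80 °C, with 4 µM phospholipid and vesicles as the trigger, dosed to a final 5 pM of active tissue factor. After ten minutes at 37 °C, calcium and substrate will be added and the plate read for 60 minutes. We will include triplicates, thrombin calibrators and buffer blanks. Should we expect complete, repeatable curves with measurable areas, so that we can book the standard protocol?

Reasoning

A trigger of 5 pM active tissue factor with 4 µM phospholipid is a standard condition for this assay. In normal plasma, thrombin usually appears within a few minutes, peaks soon afterwards and is cleared by antithrombin well within an hour. The question is whether supplying the tissue factor on vesicles changes that enough to spoil the area.

Vesicles bring their own phosphatidylserine, and lots with less tissue factor per particle will contribute more membrane. Your added phospholipid already brings the total thrombin response close to its plateau, however, so extra surface should mainly alter the speed and peak height. The total remains limited by the plasma's prothrombin and inhibitors, which leaves little reason to expect substrate exhaustion or a curve that never finishes.

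Tumour vesicles can also carry polyphosphate or nucleic acids that activate the contact pathway, and this can begin during the warm incubation because factor XII needs no calcium. The later steps do need calcium, though, so citrate prevents premature clotting. Once you recalcify, this much tissue factor should outrun the contact contribution, which matters chiefly with much weaker triggers. Similarly, the vesicles may carry some tissue factor pathway inhibitor, but dosing by activity largely allows for that, and washing removes soluble material from the medium.

The frozen plasma could contribute procoagulant platelet fragments, but double spinning keeps these low, and every lot sees the same pool. Your calibrators correct for plasma colour and the nonlinear fluorescence response, while the standard analysis subtracts the residual signal from thrombin bound to alpha-2-macroglobulin. Any late thrombin in the buffer blanks would reflect slow background activation, which the triggered wells will have long overtaken.

Yes, you should expect complete, repeatable curves with measurable areas, and I am quite confident of that. The six lots may well give similar totals, since you are matching their tissue factor activity. Book the standard protocol as planned.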